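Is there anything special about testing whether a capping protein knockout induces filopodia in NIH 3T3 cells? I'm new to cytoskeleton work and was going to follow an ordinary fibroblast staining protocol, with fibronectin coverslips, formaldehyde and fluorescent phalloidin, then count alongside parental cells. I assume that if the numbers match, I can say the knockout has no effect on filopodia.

You can't say that from fibronectin alone, because it masks this particular phenotype. NIH 3T3 cells without capping protein respond to it with lots of stress fibers and more, larger focal adhesions. Put them on bare glass or poly-L-lysine and they make numerous filopodia.

The essential change is to run one of those weakly adhesive surfaces next to your fibronectin (20 µg/mL for an hour). Include parental cells on each, and don't let serum or plating time vary between them. Stain as you planned and judge the knockout against the parental cells on the same surface.

Your knockouts will be only loosely attached on glass or poly-L-lysine, so go easy when rinsing and fixing. Take a time-lapse as well: filopodia grow outward, while look-alike retraction fibers get left behind by a withdrawing edge.

Should glass show no excess either, move to poly-L-lysine, since matrix proteins settle onto glass, and claim a negative only for what you tested. Once any surface gives a clear excess, accept it and say which surface it was.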